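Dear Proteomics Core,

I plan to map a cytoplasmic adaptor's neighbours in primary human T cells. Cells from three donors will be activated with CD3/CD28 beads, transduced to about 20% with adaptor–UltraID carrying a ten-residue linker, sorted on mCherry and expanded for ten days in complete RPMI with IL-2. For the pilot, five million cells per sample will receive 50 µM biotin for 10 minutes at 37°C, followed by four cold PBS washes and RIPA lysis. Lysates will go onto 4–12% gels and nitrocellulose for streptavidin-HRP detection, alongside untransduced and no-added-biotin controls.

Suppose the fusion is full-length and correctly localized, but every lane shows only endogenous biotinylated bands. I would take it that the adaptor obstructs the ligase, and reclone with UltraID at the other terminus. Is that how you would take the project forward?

Endogenous biotinylated bands show that transfer and streptavidin detection work, but they do not show that the labelling pulse was adequate. The carboxylases responsible acquire biotin throughout growth, through the cell's own ligase. UltraID must produce a visible signal above that background from whatever amount of fusion these small primary cells express.

Several explanations can be largely set aside. Sorting removes the dilution caused by 20% transduction, and full-length, correctly localized protein argues against cleavage, mistargeting or complete silencing. Cold washes and RIPA will not remove covalently attached biotin. RPMI contains roughly 0.8 µM biotin, which could narrow the difference between pulsed and unpulsed cells, but labelling from the medium should still distinguish both from untransduced cells.

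Insufficient labelling is harder to dismiss. At 20% transduction, most positive cells carry a single integration, and expression can decline as activation subsides over ten days. A fusion detectable by antibody may therefore be too scarce to give obvious bands after ten minutes, particularly if biotin uptake is limiting. UltraID is fast, but nothing in this pilot establishes that it is fast enough in these cells. Obstruction also fits imperfectly, because an active ligase on a linker would usually label itself or its fusion partner even if neighbours were inaccessible. The missing fusion band suggests low overall activity or sensitivity, and only some causes of that would be cured by swapping termini.

Recloning on this result alone carries a considerable risk of reproducing the same blank blot, since obstruction is possible but far from established. First repeat the pilot with two additions: an unfused cytoplasmic UltraID control at comparable expression in the same donors' cells, and a biotin time course from ten minutes to a few hours. If longer labelling works, keep the construct. If both constructs fail, the problem probably lies in expression or labelling conditions. Move UltraID to the other terminus only if the control labels and the fusion does not.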